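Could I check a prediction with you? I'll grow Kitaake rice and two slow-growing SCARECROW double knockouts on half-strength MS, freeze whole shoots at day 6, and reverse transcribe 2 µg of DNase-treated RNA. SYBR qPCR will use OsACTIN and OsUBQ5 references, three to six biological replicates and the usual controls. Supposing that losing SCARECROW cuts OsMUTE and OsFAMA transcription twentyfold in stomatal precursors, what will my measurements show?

Your signal starts in a small population of stomatal lineage cells, mostly near the bases of developing leaves. If transcript stability is unchanged, twentyfold less transcription gives about twentyfold less message in those cells. Freezing whole shoots keeps that message, provided you cut consistently low enough to include the leaf bases. It is then diluted by RNA from every other tissue, but OsMUTE and OsFAMA are largely specific to this lineage, so those tissues add little target to mask the drop. The dilution cancels between genotypes if precursors contribute a similar share of the RNA.

That is where slow growth could matter, because day 6 mutants may be developmentally younger. However, using 2 µg of RNA and reference genes removes the effect of size itself, leaving only the proportion of developing epidermis. Both genotypes should be making new leaves at this age, and a smaller shoot could even be proportionally richer in young tissue. I would roughly allow a twofold shift either way. Erasing or mimicking your effect would take something near twentyfold, which a moderate delay is unlikely to produce. Noting leaf stage at harvest will help you judge this.

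Losses during extraction and reverse transcription should be similar across genotypes, and DNase removes the genomic template that could otherwise put a floor under the mutant signal. At the PCR step, these already scarce transcripts could approach the detection limit. If wild type came up at around cycle 28, mutants would be near 32 and still measurable. Much later values would be noisier and might give only a minimum reduction, with melt curves identifying any primer-dimer.

I expect both transcripts to be strongly reduced in both knockouts, to roughly 5% of Kitaake levels. That is about 4.3 cycles later after normalising to OsACTIN and OsUBQ5, assuming near-perfect amplification. Differences in tissue composition may move the figure to roughly ten- to fortyfold, but your prediction should hold.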